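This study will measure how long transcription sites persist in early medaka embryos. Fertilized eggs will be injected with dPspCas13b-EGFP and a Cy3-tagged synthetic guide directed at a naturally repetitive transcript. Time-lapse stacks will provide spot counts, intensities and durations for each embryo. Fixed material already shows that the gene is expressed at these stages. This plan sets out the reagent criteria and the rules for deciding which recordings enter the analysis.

The customary procedure would label either guide terminus and accept every Cy3-positive embryo, but fluorescence does not prove that a guide functions. Cy3 on the 3′ direct repeat can stop dPspCas13b from labeling RNA, so a reagent failure could be scored as absent transcription.

We will therefore admit only recordings made with 5′-Cy3-spacer-repeat-3′-OH guides. The repeat will be chemically native, and any 2′-O-methyl phosphorothioate will be confined to the three terminal spacer nucleotides.

This rule rests on limited zebrafish evidence, so a medaka pilot will compare the design with unmodified and non-targeting guides. Titration will start from about 5.6 µM protein preassembled with 8.4 µM guide, in about 1 nL at the one-cell stage. We will calculate signal-to-noise as spot intensity minus mean nucleoplasmic intensity, divided by the nucleoplasmic standard deviation, and summarize it per embryo.

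Durations will be analyzed only if puncta depend on the targeting guide and coincide with single-molecule FISH signal. All measurements will use EGFP. Large nucleolar aggregates and cytoplasmic Cy3 spots will be excluded.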